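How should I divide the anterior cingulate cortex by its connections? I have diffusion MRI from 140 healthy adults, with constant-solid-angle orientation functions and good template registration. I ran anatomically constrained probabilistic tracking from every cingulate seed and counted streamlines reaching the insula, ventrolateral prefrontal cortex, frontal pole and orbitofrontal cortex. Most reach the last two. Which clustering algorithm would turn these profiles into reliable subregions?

Best answer: Before clustering, divide each orientation amplitude in the deep frontal white matter beside the cingulate by its across-participant standard deviation at that aligned voxel and direction, then retrack with unchanged settings. Large anterior–posterior bundles there divert streamlines, even probabilistic ones, so your profiles probably lack real insular and ventrolateral connections. No clustering algorithm can restore those. Division favors weak but consistent lateral orientations. The evidence is limited, and multi-tissue deconvolution is untested, so check recovered routes against macaque tracer anatomy and cluster both the corrected and uncorrected profiles.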